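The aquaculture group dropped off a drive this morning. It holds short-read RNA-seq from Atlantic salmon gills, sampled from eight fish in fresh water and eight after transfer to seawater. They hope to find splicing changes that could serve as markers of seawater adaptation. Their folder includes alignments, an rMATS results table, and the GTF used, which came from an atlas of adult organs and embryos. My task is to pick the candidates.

A table like this arises when rMATS turns annotated isoforms into two-path templates and then counts reads against them. An atlas supplies templates from brain, embryo and elsewhere, and these probably collect reads from overlapping gill transcripts. The same data can therefore yield many more hits, some real and some with a path that gills never produce. I cannot get rid of all the latter by lowering P, which only addresses whether counts shifted.

I will repeat the run on these alignments with a lightly pruned GTF of isoforms supported at either salinity. After matching coordinates, with label swaps allowed, I will flag the atlas-only hits and keep them under consideration.

What decides a candidate is separate evidence for both paths. I have no long reads, so I will pool the sixteen fish and require split reads over every defining junction, checking each side of a cassette exon individually. I will record unsupported over total significant calls for both GTFs at several read minimums. These checks are unproven as a filter, so proposed markers go through RT-PCR.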